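Identifying NK cells after co-culture with T cells

When primary human NK cells are cultured in contact with activated CD4 T cells, a fraction acquire surface CD3, and many stain dimly for CD4. The usual CD3−CD56+ gate therefore discards real NK cells as T cells, NKT-like cells or doublets. Expect to lose roughly 5–40% of them by excluding CD3.

Identify the NK cells by a label applied before co-culture. One workable way is to stain them with 5 µM CFSE for 10 minutes at room temperature, wash, and add them to the T cells, keeping NK-only wells as controls. At harvest, stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark. Gate on live, CFSE-positive singlets, allowing for dye dilution with division, and record CD3 without excluding on it.

For unlabelled cultures, use several positive markers together, such as CD56, CD16, NKp46 and NKG2D. For bulk isolation, CD56 magnetic beads recover functional NK cells. Some T cells also express CD56, so measure the purity of that fraction.

CD3 transfers from T cells to NK cells during contact. CD4 may arrive the same way, or the NK cells may make their own. Pre-labelling identifies NK cells whatever the source of either signal.

Contact with activated CD4 T cells also strongly increases NK killing. Whether the CD3-positive NK cells are the better killers is unknown, so do not treat CD3 as a marker of helped cells.

If your system differs, compare CD3 and CD4 on labelled NK singlets from co-culture and from NK-only wells. If either rises after co-culture, gate on the label; if neither does, the usual gate is fine.

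This behaviour is established for healthy-donor NK cells with autologous CD4 T cells activated by CD3/CD28 beads, and is present at three days of co-culture. Conventional gating remains valid for NK cells cultured alone. Acquisition is untested with CD8, resting or allogeneic T cells, with thawed or CAR-NK cells, and in vivo, so treat it as possible there. How long the signal lasts and whether magnetic CD3 depletion loses these cells are unknown.

By default, label NK cells before culturing them with activated CD4 T cells, and gate on that label instead of excluding CD3 or CD4.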